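How much does a fresh medium make cells forget? Sensitive Haemophilus strains moved from a low-heme starter into depleted broth multiply normally for a while, but their RNA can already be too variable to quantify. Their heme reserves probably run low before the counts show it.

Probiotic E. coli remember too. Washed and placed in the same serum, cells of one strain can die if raised in rich broth and multiply if raised in glucose minimal medium, for reasons still unknown. The mechanisms may differ, but in both cases the earlier culture shapes the later measurement.

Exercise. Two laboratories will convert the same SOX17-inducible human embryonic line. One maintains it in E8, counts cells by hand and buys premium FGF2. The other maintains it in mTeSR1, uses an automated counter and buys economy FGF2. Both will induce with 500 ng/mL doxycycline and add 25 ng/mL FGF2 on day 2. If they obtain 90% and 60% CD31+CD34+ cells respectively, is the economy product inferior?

Solution. The two sets of cells are raised differently before entering a common protocol, and physiology does not reset at the first step of a method. The maintenance cultures match the bacterial starters, and induction matches the depleted broth or serum. The second laboratory begins at a disadvantage, so it could reject perfectly good FGF2 and still see no improvement.

No verdict on the product is possible. With this programming method, several passages in albumin-free E8 yield around 90% double-positive cells, and omitting that adaptation yields about 50–65%. This has been shown in just one line, and the responsible ingredient is unidentified. The second laboratory should switch to E8, allowing three passages initially. It should then induce one culture, divide it at the day-2 replating, and test both FGF2 products at 25 ng/mL on those E8-adapted cells.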